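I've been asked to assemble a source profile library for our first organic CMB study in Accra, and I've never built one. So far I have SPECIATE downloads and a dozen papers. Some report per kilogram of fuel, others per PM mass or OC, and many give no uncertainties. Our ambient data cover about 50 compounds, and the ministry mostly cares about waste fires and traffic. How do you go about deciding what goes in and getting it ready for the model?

Start with Accra's sources: waste fires, diesel, petrol (including smoky vehicles), wood, charcoal, cooking and LPG (a natural gas profile can stand in). Keep two or three profiles each, favouring West African measurements and analytical methods matching yours. LPG emits little OC, but omitting it can shift its PAHs onto waste fires and inflate them, even with their tracer fitted. Check how much by rerunning without it.

Convert everything to compound per unit OC, dividing by the same study's OC emission factor or OC mass fraction. Record the OC/EC protocol, and never treat unmeasured compounds as zero. For missing uncertainties, start at 30 to 50% and test doubling them.

Fit about 15 to 20 stable species, including EC, hopanes, levoglucosan, PAHs, alkanes and 1,3,5-triphenylbenzene for plastic burning. Trial a dozen samples, swapping profiles one at a time and merging sources the model cannot separate, which may mean reporting total traffic.

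Give the ministry ranges. If you can measure one profile locally, choose waste fires, since their marker yields vary enormously.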